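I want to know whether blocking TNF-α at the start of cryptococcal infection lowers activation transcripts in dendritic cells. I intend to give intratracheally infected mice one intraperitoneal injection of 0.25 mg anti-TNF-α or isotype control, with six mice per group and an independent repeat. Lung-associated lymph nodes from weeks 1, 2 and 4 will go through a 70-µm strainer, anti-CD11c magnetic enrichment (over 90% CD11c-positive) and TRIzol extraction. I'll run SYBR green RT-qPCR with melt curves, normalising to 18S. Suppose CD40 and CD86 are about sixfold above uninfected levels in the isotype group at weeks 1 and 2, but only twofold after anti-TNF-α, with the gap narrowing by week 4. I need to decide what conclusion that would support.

CD11c enrichment collects a population dominated by dendritic cells from the lymph nodes, and RT-qPCR normalised to 18S measures the average abundance of each transcript relative to that population's RNA. Recovering fewer cells from smaller nodes therefore does not in itself lower the result. Melt curves check for a single product, and the isotype group controls for giving an antibody. An injected IgG persists for days to a few weeks, so one dose can cover early priming and then wane.

The remaining CD11c-negative cells deserve a moment's thought, because B cells also express CD40 and CD86. However, they make up under a tenth of either preparation. To generate a threefold difference, they would have to supply most of the signal in the isotype group, which is implausible when the bulk of the sample consists of cells that express both genes well upon activation.

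If it holds in the independent repeat, the result supports the conclusion that TNF-α blockade at the start of infection blunts the rise in CD40 and CD86 transcripts in the draining-node dendritic cell population. Levels at weeks 1 and 2 are about one third of those in infected controls, although still above uninfected levels. This population average includes any effect on the arrival of activated cells as well as on their maturation. The narrowing gap at week 4 indicates that the effect is strongest early, consistent with a single dose wearing off.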